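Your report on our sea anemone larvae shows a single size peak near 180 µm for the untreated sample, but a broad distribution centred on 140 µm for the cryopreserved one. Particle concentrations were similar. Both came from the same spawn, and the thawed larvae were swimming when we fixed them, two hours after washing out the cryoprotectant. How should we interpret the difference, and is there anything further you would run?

My best bet is that the larvae lost tissue, sealed up and kept swimming. If their shape is unchanged, going from 180 to 140 µm means losing about half their volume, and uneven injury would explain the spread. They may have shed damaged cells or broken apart. Vitrified coral larvae can apparently crack into pieces that look and swim like small larvae, though this may not hold for anemones. Similar concentrations don't rule it out, since losses can hide extra pieces.

Next likeliest is contraction, either from stress or because thawed larvae respond differently to fixative. Lingering osmotic shrinkage is unlikely after two hours, unless the wash water was too salty.

I would first photograph about 100 larvae from each fixed sample and calculate volume from length and width. Similar volumes would point to a shape change, while smaller bodies suggest tissue loss or shrinkage. Ragged surfaces or loose cells favour tissue loss, but fragments can be smooth. DAPI staining can help, since shrunken larvae should have tightly packed nuclei, whereas those that lost tissue should have fewer.

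Next time, count small batches before freezing and after thawing, as any increase points to splitting. Include a cryoprotectant-only control and measure live larvae at 2, 24 and 48 hours, relaxing a subsample in equal parts seawater and isotonic magnesium chloride. If size recovers, just measure later. If the control also stays small, shorten exposure and wash out more gradually. If only frozen larvae do, work on cooling and warming rates.

Even fragments can swim, so treat swimmer counts as an upper bound on survival and judge success by polyps formed per larva frozen. Small larvae may still form them.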